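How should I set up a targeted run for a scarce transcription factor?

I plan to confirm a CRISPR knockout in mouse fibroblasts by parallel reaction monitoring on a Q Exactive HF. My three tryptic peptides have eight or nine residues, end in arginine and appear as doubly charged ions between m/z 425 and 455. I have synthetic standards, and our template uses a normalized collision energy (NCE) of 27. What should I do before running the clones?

Best answer: Inject your standards at direct collision energies (CE) of 10, 12, 16 and 20, plus your usual NCE 27, in random order. Make sure the energy mode really is CE for those four. Load the same amount each time and compare the summed areas of the same fragments, peptide by peptide.

Here is why I would go so low. On a Q Exactive Plus, short, doubly charged peptides ending in arginine in your m/z range usually give their strongest fragment signal at CE 10-12, often right at that instrument's minimum of 10. NCE 27 conventionally converts to about 21, so trying a few units on either side never gets you there. I suspect your HF will favor low settings too, and that is a bet worth five injections.

If the low end wins, start at 10 and climb by 2 until signal clearly drops. Then check the fragments for interference in fibroblast digest, since you need a clean parental signal to judge protein loss. Run the clones at each peptide's winning setting, keeping NCE 27 for any peptide where nothing beats it.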